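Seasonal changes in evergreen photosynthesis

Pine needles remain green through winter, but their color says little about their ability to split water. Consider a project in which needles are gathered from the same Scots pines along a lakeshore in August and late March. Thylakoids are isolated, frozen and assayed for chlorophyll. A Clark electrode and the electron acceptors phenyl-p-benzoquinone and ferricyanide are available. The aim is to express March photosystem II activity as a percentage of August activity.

An electrode records production minus consumption. In aerated buffer, pine thylakoids carry out a light-dependent consumption that persists alongside artificial acceptors and escapes dark correction. It cuts the summer rise short and can overwhelm production in early spring, so that active material appears inactive.

Both sets of samples must therefore begin without oxygen. Buffer containing 250 µM phenyl-p-benzoquinone and 500 µM ferricyanide is purged with nitrogen in the closed, calibrated chamber until the signal reaches zero. Thylakoids are added in darkness. Because this readmits oxygen, purging continues until zero is regained, typically within ten seconds. The gas is stopped, the chamber is sealed free of bubbles, and a 60-second illumination follows at once.

Evolved oxygen gradually permits consumption again, so an early linear interval is used. The net rate, in µmol O₂ per mg chlorophyll per hour, is 60sV/C, where s is the drift-corrected slope in nmol/mL/min, V is volume in mL, and C is chlorophyll in µg. Report the net 60-second yields alongside the March-to-August percentage.

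This procedure rests on few replicates. Verify it with parallel aerated aliquots, whose traces will lie lower if uptake interferes.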